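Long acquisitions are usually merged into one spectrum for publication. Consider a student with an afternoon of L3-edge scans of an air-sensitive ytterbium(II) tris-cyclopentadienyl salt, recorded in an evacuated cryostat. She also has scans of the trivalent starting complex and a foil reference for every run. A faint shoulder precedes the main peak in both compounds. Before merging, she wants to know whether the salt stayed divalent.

An ordinary comparison of peak positions answers her question. She should align the scans with the foil, normalize them and overlay them on the starting complex. The divalent white line, or main peak, should lie 7–8 eV below the trivalent one. A second peak at the trivalent energy signals contamination, and its growth over time signals oxidation during measurement. If neither appears, she can merge the scans and report a predominantly divalent sample.

More work is needed when reduction gives a 4fⁿ5d¹ ion, as in the holmium analogue. A 5d electron usually moves the white line by 1 eV or less, so intact material looks oxidized. One then examines the second derivative for a minimum 2–3 eV below the precursor's peak. It is weakened in a 1:1 mixture, and its absence is qualitative evidence of integrity.

Ytterbium(II), however, is 4f¹⁴5d⁰. Its added electron occupies a compact 4f orbital, which separates the two peaks clearly. It also retains the shoulder when intact, so that feature gives her no reason to discard any scans.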